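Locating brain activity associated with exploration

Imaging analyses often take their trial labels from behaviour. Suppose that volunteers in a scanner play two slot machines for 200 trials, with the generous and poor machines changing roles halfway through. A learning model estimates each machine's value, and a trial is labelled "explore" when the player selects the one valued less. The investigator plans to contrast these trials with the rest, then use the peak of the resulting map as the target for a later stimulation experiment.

Split the "explore" trials by phase and direction before building the map. After the change, most will be choices of the player's earlier favourite, which habit can sustain for dozens of trials after values have adjusted. A pooled contrast could therefore place the stimulation target in a region related to habit, even if only late trials are kept.

Use separate regressors for lower-valued choices on the first-half plateau, later ones towards the earlier favourite, and later ones away from it. The first is the cleanest marker of exploration. The second is ambiguous, while the third is rare and may reflect rapid relearning.

Also give each machine a choice trace, initially zero, with H ← H + η(c − H), where c is 1 when played and 0 otherwise. Fit P(old) = logistic(βΔQ + κΔH) to the full session, estimating η and taking value and trace differences as old minus new. Include the chosen machine's trace as an imaging covariate.

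These precautions are unvalidated, so check on simulated players that the behavioural analysis separates habit from randomness. If it cannot, or the peak depends solely on returns to the earlier favourite, do not treat that site as an exploration target.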